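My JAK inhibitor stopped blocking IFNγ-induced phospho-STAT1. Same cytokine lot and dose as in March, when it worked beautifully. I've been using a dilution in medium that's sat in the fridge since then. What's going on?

Your inhibitor has most likely degraded, precipitated or stuck to the tube during storage in medium. Discard it and dilute fresh from a frozen DMSO stock on the day.

Pretreat for an hour at your March concentration, then add IFNγ for 15 to 30 minutes with the inhibitor still present. Include unstimulated and IFNγ plus vehicle controls, with DMSO matched at 0.1% or less. If the block returns, you have your answer.

If it doesn't, suspect the stock. Dissolve new powder, recheck the dilution arithmetic and run a short dose response, ideally alongside 1 µM ruxolitinib from a working batch. Store the new stock in single-use aliquots at minus 80°C.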